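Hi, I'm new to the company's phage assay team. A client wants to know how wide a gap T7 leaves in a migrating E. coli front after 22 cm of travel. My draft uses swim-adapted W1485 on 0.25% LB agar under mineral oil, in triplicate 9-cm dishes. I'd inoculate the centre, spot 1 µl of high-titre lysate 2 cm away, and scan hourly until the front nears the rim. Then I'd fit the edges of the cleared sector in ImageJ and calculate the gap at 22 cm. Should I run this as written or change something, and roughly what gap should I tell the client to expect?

A 9-cm dish gives me at most 2.5 cm of sector beyond the phage spot, and I would be projecting that another 17.5 cm. Extending fitted edges works when a boundary is set by two steady speeds, here bacterial advance and sideways spread of infection, and when the populations keep the same properties throughout. I need those conditions to last for the whole journey.

The medium worries me little. Oil limits drying, the front continually enters fresh LB, and swim-adapted cells should hold a fairly steady pace. Fitting error is tolerable too, since two degrees on an edge amounts to less than a centimetre at the target distance.

The edges themselves are less dependable. T7 lyses quickly, so it can destroy the front locally, but free phage barely diffuse on this scale and must be carried by infected swimmers that soon die. Healthy cells on either side can outrun the infection and spread sideways into unused nutrients beyond the cleared area. A sector that initially opens could therefore narrow later.

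The host can also change. A longer run means many more divisions under strong selection, and E. coli readily acquires T7 resistance through surface changes. Some of those mutants swim poorly, but a motile one has an empty, nutrient-rich sector to invade. Both processes work against continued widening, and neither need be visible before the front reaches a small dish's rim. Triplicates could agree closely and still extrapolate to a wide gap that never exists.

I would change the vessel and measure the gap directly at 22 cm, using triplicate trays about 30 cm long and wide, with the same agar, oil, spot spacing and hourly scans. I would tell the client to expect a small gap, possibly closed completely, with the number to follow from that run. I am only moderately sure of that forecast, but confident that the small dishes cannot establish the width.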